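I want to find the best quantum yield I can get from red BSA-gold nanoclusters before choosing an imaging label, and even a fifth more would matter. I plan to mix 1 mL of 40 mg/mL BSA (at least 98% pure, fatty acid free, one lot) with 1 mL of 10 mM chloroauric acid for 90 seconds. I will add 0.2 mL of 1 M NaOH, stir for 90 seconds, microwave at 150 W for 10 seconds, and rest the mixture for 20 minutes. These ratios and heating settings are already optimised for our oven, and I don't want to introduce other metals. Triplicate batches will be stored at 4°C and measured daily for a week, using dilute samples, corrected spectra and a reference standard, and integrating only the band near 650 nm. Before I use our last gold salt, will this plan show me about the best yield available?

Your measurements should give a trustworthy yield for this recipe. Dilution limits reabsorption, corrected spectra and a standard handle the instrument, and integrating only the red band excludes the protein's blue fluorescence. A week of readings should catch slow maturation, and triplicates will show whether a difference of a fifth is detectable. I would not spend gold revisiting ratios or heating either.

But does the best setting of your oven give the best cluster? Every batch uses albumin in one state, stripped of fatty acids. That makes the starting material reproducible, but nothing you describe shows that it makes the brightest product. BSA is the reducing agent, the ligand and the shell around the gold, and the yield depends on how well that shell suppresses nonradiative losses. Albumin normally carries fatty acids, which change its conformation and stabilise it against heat. They could therefore alter how it unfolds during synthesis and how tightly it packs around a cluster.

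Strong alkali may erase some of that difference, so I cannot promise an improvement, or even its direction. Still, a change of a fifth is plausible for an emitter this sensitive to its surroundings. If fatty acid helps, your three batches could agree beautifully and all fall short, with no gold left to find out. Buying ordinary BSA would be a muddier test, since its impurities and lot would change too. Adding a defined fatty acid to your own lot isolates the question and introduces no new metal.

So I would not yet treat this plan as finding your best yield. Divide the gold between your current recipe and the same BSA preincubated with sodium palmitate, at about five molecules per protein, or 3 mM in your stock. Keep the reaction volume unchanged, because microwave heating depends on it, even if that means duplicates. Make sure the loaded protein solution is clear, since scattering would distort the absorbance. Then follow both sets for the week and take the higher reproducible yield.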